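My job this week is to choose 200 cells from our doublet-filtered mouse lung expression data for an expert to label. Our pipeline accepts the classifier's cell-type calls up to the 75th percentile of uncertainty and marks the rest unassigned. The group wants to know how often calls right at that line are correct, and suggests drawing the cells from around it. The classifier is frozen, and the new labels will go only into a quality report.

A band around the 75th percentile would worry me if these labels were for training. There it tends to teach a classifier less than random cells do, and I would label the most uncertain cells after removing artifacts. But this model is frozen, so my selection cannot affect what it learns. The question concerns accuracy at the line, which makes cells near the line the right population. I'll draw 200 at random from that band, have them labeled with predictions hidden, and report agreement with a confidence interval for that band alone.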